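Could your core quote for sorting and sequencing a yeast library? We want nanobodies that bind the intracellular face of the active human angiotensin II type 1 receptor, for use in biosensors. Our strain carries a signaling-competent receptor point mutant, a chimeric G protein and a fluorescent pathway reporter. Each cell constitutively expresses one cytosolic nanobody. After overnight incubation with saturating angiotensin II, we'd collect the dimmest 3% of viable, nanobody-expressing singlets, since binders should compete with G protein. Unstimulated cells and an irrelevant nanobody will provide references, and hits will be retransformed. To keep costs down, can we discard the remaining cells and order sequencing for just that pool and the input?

Why might a cell be dim without carrying a binder? It could have lost the receptor or acquired a pathway mutation. Retransformation should remove those cases. Viability and expression gates remove many others. Nanobodies that block downstream proteins would survive retesting, but they can be separated later. Those mistakes cost time and are recoverable.

Could a true binder fail to dim its cell? That would be permanent once the cells are discarded. Nanobodies against the active intracellular face often overlap the G protein site, so competition is reasonable. But does competition decide the reporter level overnight? Only if it outweighs everything else the nanobody does.

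What else could it do? Human receptors often fold and traffic poorly in yeast, and this one needs a mutant background in your assay. A constitutively expressed binder is present while the receptor is being made. It could stabilize the receptor, reduce its turnover or increase the amount at the surface. It could also favor the active state. Binding is reversible, so G protein can still get access. The pathway then amplifies that signal, and the reporter accumulates for hours. A useful binder could leave the cell unchanged or even make it brighter.

Does saturating angiotensin II exclude this? No. It fills the available receptors but doesn't fix their number. Would your references catch it? Neither contains a known binder, so neither shows which way binders move. Sequencing the input wouldn't settle it either, because absence from the dim pool can't distinguish bright clones from ordinary ones.

I see a real risk that the dim gate misses your best biosensor candidates, although I can't be sure which effect will dominate. I wouldn't discard the rest. Request a quote for the input, the dimmest 3% and the brightest 3% from the same sort, and freeze the middle fraction. Then test retransformed hits from both tails for agonist-dependent receptor binding, independently of the pathway reporter.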